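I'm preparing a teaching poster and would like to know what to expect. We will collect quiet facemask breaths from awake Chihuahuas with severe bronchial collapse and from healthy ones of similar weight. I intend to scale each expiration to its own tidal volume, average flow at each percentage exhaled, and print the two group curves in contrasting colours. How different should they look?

Your horizontal axis will count what has been delivered, and will say nothing about how long delivery took. On any such graph, a lingering stage with a small yield occupies only a narrow strip at the edge.

In the affected dogs, that stage can last about three quarters of expiration. Most of your curve will come from the rapid emptying before it. The peak may be higher, but the outline may well resemble the healthy one, with no textbook scoop. Students could leave believing that these dogs exhale almost normally.

What they should learn is that severe collapse in an awake dog can mean a fast exhalation followed by a long low-flow tail, best seen against time. Make flow-time curves your main panel, draw a line at 25% of peak flow, and shade the period after flow drops beneath it. Expect shading across most of an affected expiration and very little of a healthy one. Below that, plot volume still to be exhaled against time, where the affected curve should plunge and then flatten while the healthy one descends more evenly.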